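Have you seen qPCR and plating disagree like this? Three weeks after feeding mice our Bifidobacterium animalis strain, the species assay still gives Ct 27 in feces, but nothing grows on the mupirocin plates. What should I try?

That mismatch is common. My first suspicion is assay background or resident bifidobacteria, since DNA from dead inoculum shouldn't last three weeks.

1. Run pre-dose or undosed feces, extraction blanks and chow extract. A similar Ct means background, so sequence the product and switch to a strain-specific assay.
2. If those are negative, test your culture method by spiking the strain into control feces. Plate with and without mupirocin on prereduced MRS with 0.05% cysteine, anaerobically at 37°C for 72 hours. Poor recovery points to the medium or oxygen exposure.
3. If recovery is good, convert Ct 27 to cells per gram using spiked standards, as you may be below the plating limit. Plate fresh pellets promptly at lower dilution, or enrich in mupirocin broth and confirm colonies by PCR.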